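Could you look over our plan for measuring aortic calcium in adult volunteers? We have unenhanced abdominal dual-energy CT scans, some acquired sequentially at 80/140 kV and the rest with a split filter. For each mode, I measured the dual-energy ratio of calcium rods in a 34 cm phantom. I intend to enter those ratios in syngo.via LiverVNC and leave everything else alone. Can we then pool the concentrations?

Leaving everything else alone keeps the iodine beam-hardening correction on, which resizes your already body-sized ratios as though they were head-sized iodine values. Scan a smaller phantom before predicting the bias, because ratios can rise with size at sequential 80/140 kV yet fall with a split filter. Calculated/true concentration is roughly (R_true − 1)/(R_effective − 1). With those trends, expect sequential scans to leave residual calcium and read about a fifth low, while split-filter values can saturate in either direction. Before pooling, disable the correction and calibrate each mode at body size.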